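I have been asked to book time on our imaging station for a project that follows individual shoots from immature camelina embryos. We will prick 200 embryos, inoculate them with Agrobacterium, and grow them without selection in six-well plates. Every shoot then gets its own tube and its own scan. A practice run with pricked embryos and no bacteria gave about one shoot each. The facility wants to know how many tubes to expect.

My first thought is 200 at most, since infection ought to cost some shoots. But in these embryos, inoculation after pricking can give two to three times as many shoots as pricking alone, even though inoculating intact embryos may change nothing. The practice run sets no ceiling.

I need a pilot that gets both the needle and live bacteria. I will prick each hypocotyl three to five times, inoculate immediately, and co-cultivate for 48 hours. Pricked-only and pricked, mock-inoculated embryos will run alongside. Each treatment gets three separate plates of 20 embryos, with plates as replicates, and all get 150 mg/L Timentin and no hygromycin.

The booking will be 200 multiplied by the ten-week shoots per starting embryo in the pricked, inoculated group. Meanwhile, I will reserve room for about 600 tubes and recount during elongation.

Evidence for the boost is thin, and our line or these wells may behave differently. The pilot will settle that, and the mock group will show whether media and handling account for any gain.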